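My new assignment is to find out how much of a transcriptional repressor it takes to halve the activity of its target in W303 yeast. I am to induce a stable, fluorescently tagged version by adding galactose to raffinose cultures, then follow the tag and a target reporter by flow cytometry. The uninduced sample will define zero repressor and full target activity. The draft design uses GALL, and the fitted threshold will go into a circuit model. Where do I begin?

The threshold depends on that uninduced sample, so I begin there. If repressor is already present, I will subtract real protein as background and call a partly repressed target fully active. The model would inherit both errors.

GALL makes this more likely. Its induced output is some 50 times lower than that of full-length GAL1, but its leak in raffinose is higher. I will therefore rebuild the construct with GAL1, confirm a single integration, and keep the strain on glucose until I prepare each experiment. Early samples and short pulses are worth trying to cover the low doses.

My fluorescence zero should come from untagged cells in the same raffinose medium, and full target activity from cells lacking the repressor construct. To assess any other promoter, I would read a degron-free reporter at steady state in that medium, subtract autofluorescence, and divide by the corrected signal from GAL1 induced overnight in log phase. A glucose reading could pass a leaky candidate.

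I will fit the threshold using the GAL1 strain and those two independent baselines.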